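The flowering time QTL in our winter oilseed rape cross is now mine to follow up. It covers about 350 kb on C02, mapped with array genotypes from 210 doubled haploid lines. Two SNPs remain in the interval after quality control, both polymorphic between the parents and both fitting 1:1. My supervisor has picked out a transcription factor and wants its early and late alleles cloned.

A rapeseed probe can give a tidy genotype even when its target is absent, apparently by hybridising to the other subgenome. My two SNPs therefore locate the QTL without proving that there are two C02 alleles to clone. One parent might carry a second A segment there.

I will start with the markers that quality control threw out, lined up by coordinate. A stretch of no-calls in one parent and a consistent half of the lines would suggest loss, even with my two SNPs sitting inside it. I will group the lines by that stretch and compare flowering dates.

My first primers will match both A and C, on either side of bases that tell them apart. Both parents should give a band, so the answer will come from the Sanger traces. Two peaks at those bases mean both copies are present, and only the A peak suggests C is gone.

In that event, I will check long-read depth and reconsider every gene in the affected segment. If calls and depth show both copies intact, cloning can go ahead.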